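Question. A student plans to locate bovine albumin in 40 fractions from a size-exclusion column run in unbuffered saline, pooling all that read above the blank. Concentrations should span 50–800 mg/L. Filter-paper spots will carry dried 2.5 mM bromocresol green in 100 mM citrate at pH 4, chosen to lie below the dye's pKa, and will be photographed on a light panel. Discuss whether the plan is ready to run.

Model answer. The plan uses a constant measured in solution to set the conditions for a reaction in a dried, rewetted material. Such a constant is only a starting guide, since the local environment need not match the stock liquid. It also predicts the background colour, and not how much that colour changes with analyte.

Here the pKa argument secures a yellow blank but is likely to give a weak response to albumin. The peak fractions may show up while the dilute shoulders read as empty, so the student would pool too narrowly and throw away protein. The strong buffer may also curve the calibration and distort the peak's apparent shape.

The spots should therefore be reformulated first. Bromocresol green on filter paper can give a two- to threefold steeper calibration at pH 5 than at pH 4. This is an observed property whose mechanism is undecided, and it cannot be derived from the pKa. The starting mixture should be 2.5 mM dye in only 10 mM citrate at pH 5, as the eluent has no buffering to overcome.

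The student should run triplicate standards in eluent at pH 4, 5 and 6 in a single session and measure the red channel after 15 minutes. Slope, detection limit and linear range should decide, bearing in mind that pH 6 may be linear only over about 300–750 mg/L. Buffer strength should then be varied, and the final choice confirmed with an eluent sample spiked to 50 mg/L.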